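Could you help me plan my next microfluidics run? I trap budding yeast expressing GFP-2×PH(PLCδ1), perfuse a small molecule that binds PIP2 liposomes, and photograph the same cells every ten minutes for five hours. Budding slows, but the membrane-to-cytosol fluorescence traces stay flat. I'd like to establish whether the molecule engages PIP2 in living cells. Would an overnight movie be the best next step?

Change the starting PIP2 level before extending the movie. Your reporter can remain bound through hours of exposure to an active compound, probably because it shields the lipid.

Build reporter strains with galactose-inducible myristoylated PI3K p110α, which consumes PIP2, and a kinase-dead counterpart. Load them from raffinose and perfuse 2% galactose for five hours. Tune induction until the active strain is only partly labeled, since everything depends on having signal left to lose. Skip CAAX-anchored p110α, which overshoots.

Then induce both strains with compound or vehicle in four parallel chambers. You need time-matched vehicle chambers because the enzyme itself makes the traces fall. Score over 100 cells per chamber in three or more runs, and calculate vehicle minus treated labeling. Look for a greater loss with active kinase.

Off the chip, check that a tolerated dose inhibits probe-free cells expressing soluble p110α more than kinase-dead controls, both on galactose.

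This strategy has only neomycin behind it, so pilot it. Agreement supports reduced availability, while claiming sequestration also requires measuring total PIP2.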